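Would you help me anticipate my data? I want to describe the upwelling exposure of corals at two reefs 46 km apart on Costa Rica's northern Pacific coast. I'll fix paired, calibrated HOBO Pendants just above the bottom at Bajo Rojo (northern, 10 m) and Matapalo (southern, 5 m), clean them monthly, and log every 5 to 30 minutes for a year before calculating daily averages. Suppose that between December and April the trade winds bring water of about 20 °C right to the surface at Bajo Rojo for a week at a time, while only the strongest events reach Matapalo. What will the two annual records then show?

Bajo Rojo should show repeated, roughly week-long drops to about 20 °C between December and April, with recoveries when the winds relax. Matapalo should stay warmer, with fewer and probably shorter, milder dips coinciding with the strongest northern events. From May to November, both should be warm and fairly similar, at roughly 27–29 °C. Bajo Rojo will therefore have a lower dry-season mean, greater variability and more cold days.

Its logger is 5 m deeper, which could create a false contrast if the thermocline merely rose to between 5 and 10 m at both reefs. In your scenario, though, cold water reaches the surface at Bajo Rojo, so a logger at 5 m there would record essentially the same drops of roughly 7–9 °C. Depth may add a modest offset in calm, stratified periods, but it cannot account for that pattern. Daily averaging will readily preserve week-long events, so the records will correctly show that the Bajo Rojo corals experience more upwelling.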